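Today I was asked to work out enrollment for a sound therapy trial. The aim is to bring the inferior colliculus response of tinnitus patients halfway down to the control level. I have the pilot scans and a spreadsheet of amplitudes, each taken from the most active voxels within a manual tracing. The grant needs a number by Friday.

These amplitudes come from a handful of voxels inside somebody's chosen border. That border can affect patients more than controls, so my treatment target might disappear under a template. I'll extract again with group-blind tracings and an atlas mask, keeping voxel selection unchanged, then vary selection alone. I'll also compare tracing-minus-atlas values between groups, since evidence for this problem is slim. Enrollment scales with variance / difference², so halving the gap at equal variance quadruples it. If the outlines disagree, I'll submit both estimates and flag the target as method-dependent.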